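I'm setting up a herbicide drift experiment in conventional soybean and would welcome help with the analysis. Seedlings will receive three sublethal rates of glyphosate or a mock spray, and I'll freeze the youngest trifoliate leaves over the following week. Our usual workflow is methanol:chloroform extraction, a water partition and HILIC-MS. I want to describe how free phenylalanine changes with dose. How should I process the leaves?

Compare two preparations before committing the whole harvest. In Arabidopsis, low-dose glyphosate raises arogenate by variable amounts, and a workflow like yours converts about half of that precursor into phenylalanine. This could hide a decline or create an apparent rise. The size of the error in soybean hasn't been established.

1. Extract mock-sprayed leaves and leaves from each rate, keeping them on ice and spinning at 4 °C. Take two 175 µL portions of each supernatant.
2. Add 75 µL of chloroform to both. Give one 135 µL of water and the other 135 µL of 1% 2-amino-2-methyl-1-propanol, pH 10.
3. Vortex, spin and freeze-dry 250 µL of each upper phase.
4. Redissolve in 100 µL of 80% methanol, including 1 mM NaOH only for the buffered portion. Buffer and NaOH together reduce conversion to 1–5%.
5. Resolve the two compounds and locate phenylalanine with a standard, since arogenate generates the same ions after the column.

If phenylalanine agrees between portions, keep your workflow. If water gives more while tyrosine and tryptophan match, process every sample the alkaline way.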